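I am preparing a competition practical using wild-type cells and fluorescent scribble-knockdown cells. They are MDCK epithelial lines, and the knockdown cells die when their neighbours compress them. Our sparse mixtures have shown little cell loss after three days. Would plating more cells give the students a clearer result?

Crowding can protect losers when their death requires proline, which dense cultures probably exhaust. That concern applies to differentiating mouse embryonic stem cells, where findings vary between labs and need checking locally. Your cells die by compression, so crowding promotes their elimination, and you should go ahead. Seed densely enough to reach confluence early, feed normally, and include knockdown monocultures at the same total density. Compare knockdown fold expansion in mixed and separate cultures, and rehearse once before class to confirm the timing.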